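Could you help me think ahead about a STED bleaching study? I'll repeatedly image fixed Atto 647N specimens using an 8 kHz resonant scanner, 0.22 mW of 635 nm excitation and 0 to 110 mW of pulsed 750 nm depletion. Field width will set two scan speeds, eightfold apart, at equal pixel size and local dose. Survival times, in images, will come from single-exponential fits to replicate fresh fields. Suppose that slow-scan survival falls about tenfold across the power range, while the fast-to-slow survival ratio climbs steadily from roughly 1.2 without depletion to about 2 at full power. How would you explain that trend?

Since the local dose is equal, the trend must depend on how that dose is divided in time. Your wider field gives each molecule about eight times as many passes, each one eighth as long. For illustrative widths of 5 and 40 µm, the beam crosses a molecule in roughly 4 or 0.5 µs, with about 60 to 125 µs between passes. A molecule that enters a triplet or another dark state lasting microseconds or longer escapes stimulated emission but can absorb further photons and be destroyed. Faster scanning removes the beam sooner, giving it a chance to relax.

The mountant could complicate this, because it controls oxygen access, and antifade additives can convert triplets into long-lived radicals. If those states all outlasted the gap between passes, the speed advantage would shrink. However, both speeds share the same medium, so its chemistry should mainly set the size of the benefit. Slower oxygen replenishment in the small field could contribute, but fresh fields limit carryover, and less oxygen can either protect or harm the dye.

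Heating is another candidate, since it would also grow with power and dwell time. Yet clean glass, immersion oil, ordinary mountants and unpigmented cells absorb very little at 750 nm. I would expect a few kelvin at most, as a rough estimate, whereas doubling the bleaching rate would probably take ten or more.

I would therefore explain the trend as depletion-driven bleaching from transient dark states, probably the triplet, which fast scanning partly avoids. Setting the slow rate without depletion to 1, your slow rate rises to 10, while the fast rate rises from about 0.83 to 5. Fast scanning thus roughly halves the added bleaching, from 9 to 4.2, and the ratio climbs as that component takes over. It stays well below eight because some damage occurs regardless of speed and dark states may not fully relax between passes.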